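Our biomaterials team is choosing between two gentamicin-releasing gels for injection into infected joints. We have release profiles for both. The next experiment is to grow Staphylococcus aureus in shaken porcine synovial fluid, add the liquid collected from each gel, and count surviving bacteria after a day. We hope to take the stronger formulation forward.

Released gentamicin meets whatever aggregates have formed, and longer incubation makes them larger. In bovine fluid, 10^5 CFU/ml yields 5–30 µm aggregates in around 6 hours and visible clumps by around 9. An injected gel could face either, and efficacy may depend on size, so one arbitrary dosing time cannot settle the choice. Schedule each addition by size instead. Because timings are inconsistent across labs, first follow your porcine cultures by eye and microscope. Then dose separate cultures at the microscopic and visible stages, and compare the gels at both.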